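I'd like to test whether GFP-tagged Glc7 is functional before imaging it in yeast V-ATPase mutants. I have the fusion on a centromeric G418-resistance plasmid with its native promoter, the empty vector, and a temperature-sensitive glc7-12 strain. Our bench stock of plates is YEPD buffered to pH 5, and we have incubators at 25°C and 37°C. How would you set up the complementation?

Your test needs the host to fail without help, and your stock medium was designed for other strains. Whenever a conditional mutant changes medium, the medium itself may supply the rescue. With glc7-12 as host, you could then credit growth to the fusion and go on to image a dead protein.

Your stock plates do have this effect. By an unknown mechanism, glc7-12 alone grows at 37°C on pH 5 YEPD, where the severe defect appears in its double mutant with a vma deletion.

Pour unbuffered YEPD, and spot the host and wild type on both media at both temperatures. The host should fail only on the unbuffered plate at 37°C. Then compare fusion and empty vector on unbuffered YEPD with G418, keeping a duplicate at 25°C. Count growth at 37°C as complementation only where the empty vector gives none.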